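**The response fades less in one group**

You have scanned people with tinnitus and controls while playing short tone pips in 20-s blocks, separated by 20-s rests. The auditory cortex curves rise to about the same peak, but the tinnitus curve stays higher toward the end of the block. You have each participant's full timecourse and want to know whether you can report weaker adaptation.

Every pip's BOLD response ends in an undershoot, and these add up, lowering the plateau while largely sparing the first peak. A shallower undershoot therefore mimics weaker adaptation, even after dividing by that peak.

Measure each person's transient (4–6 s from block onset), sustained response (12–20 s) and offset (26–30 s). Repeat the sustained comparison in subgroups matched on offset. If the gap closes, undershoot could explain it, although matching can also remove real effects. If it persists with comparable transients and offsets, judged by confidence intervals, weaker adaptation becomes more credible.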